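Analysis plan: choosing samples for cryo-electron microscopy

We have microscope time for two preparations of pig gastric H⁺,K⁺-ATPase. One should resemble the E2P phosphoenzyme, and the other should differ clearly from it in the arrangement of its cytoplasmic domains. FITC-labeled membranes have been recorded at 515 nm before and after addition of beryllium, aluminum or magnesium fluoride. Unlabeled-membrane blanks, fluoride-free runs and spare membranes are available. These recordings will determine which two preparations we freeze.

The aluminum fluoride recordings will be excluded from selection. This mixture can quench FITC strongly and apparently nonspecifically, while conformational signals are only about 7–8%. Choosing the most divergent trace could therefore spend a session on an artifact. Our blanks cannot detect this, because none contains both dye and complex.

1. We will record a true E2P reference by adding 5 mM MgCl₂ and 5 mM phosphate to labeled membranes in potassium-free buffer at pH 7.0 and 37 °C.
2. For the reference, beryllium fluoride and magnesium fluoride, we will correct for dilution and drift and compute 100 × (plateau − baseline)/baseline.
3. The analog matching the reference in sign and size, expected to be beryllium fluoride, will fill the first slot. An analog moving oppositely, expected to be magnesium fluoride, will fill the second.

The aluminum state will remain unassigned until structural or radiolabeled antagonist-binding data are available. Its quenching mechanism is unproven, but interference can be checked by adding the complete mixture to free dye and denatured labeled membranes while monitoring pH.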